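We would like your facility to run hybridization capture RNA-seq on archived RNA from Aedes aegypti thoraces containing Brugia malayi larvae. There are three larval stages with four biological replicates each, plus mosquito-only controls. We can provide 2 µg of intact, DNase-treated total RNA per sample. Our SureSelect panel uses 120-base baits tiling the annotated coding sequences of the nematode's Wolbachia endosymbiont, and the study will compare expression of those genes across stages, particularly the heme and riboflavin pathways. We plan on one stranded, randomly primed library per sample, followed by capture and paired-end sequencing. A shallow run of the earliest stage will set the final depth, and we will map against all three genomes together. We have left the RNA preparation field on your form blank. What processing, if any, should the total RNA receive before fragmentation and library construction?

Wolbachia transcripts will be a tiny fraction of this RNA, since they come from a bacterium inside a larva inside a mosquito thorax. At the earliest stage especially, I expect the limit to be how many distinct target molecules reach the library. Any preparation step has to justify the molecules it loses.

Poly(A) selection would lose most of them, because bacterial messages lack the long, stable tails it relies on. Removing the polyadenylated RNA instead would spare the targets in principle, but it would mainly discard mosquito and nematode messages that your baits should leave behind anyway.

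Ribosomal depletion is the more serious candidate, since a randomly primed library from total RNA will be mostly ribosomal, and some of that will carry through capture. However, your baits cover coding sequences, so they are not designed to retrieve ribosomal RNA from any of the three organisms. I would expect carryover to cost some reads without undermining the comparison. Thorough depletion would need probes suited to mosquito, nematode and bacterium, and it would add handling losses and possible bias. More sequencing can make up for background, but it cannot recover rare heme or riboflavin transcripts lost beforehand.

Genomic DNA would be a concern because the baits would capture it readily, but your samples are already DNase-treated. The RNA is intact, so it needs no special handling for archival damage. Mapping against all three genomes addresses the risk of mistaking captured host sequences for bacterial ones, and your shallow run will show the useful read yield where targets are likely to be scarcest.

I am fairly confident that capture alone is the right enrichment here. I would enter "total RNA, no poly(A) selection, no rRNA depletion" on the form and take the samples directly into fragmentation and your stranded, randomly primed library preparation.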